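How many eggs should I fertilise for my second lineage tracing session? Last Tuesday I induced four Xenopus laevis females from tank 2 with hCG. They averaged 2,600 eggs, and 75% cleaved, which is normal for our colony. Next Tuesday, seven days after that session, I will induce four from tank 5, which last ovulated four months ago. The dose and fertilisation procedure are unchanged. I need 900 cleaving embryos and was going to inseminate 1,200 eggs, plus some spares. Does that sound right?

Yes, your calculation is the right one. A seven-day gap matters when the same females are induced on both dates. In that case they tend to lay about as many eggs again, but it is wise to plan on roughly two-thirds of the earlier cleavage proportion, although that reduction is not firmly established.

Your tank 5 animals have had four months without ovulating. The interval between your experiments has no bearing on their eggs, so use the ordinary rate for rested frogs in your colony.

That gives 900 / 0.75 = 1,200 eggs, with your usual spares on top. Four females averaging 2,600 should provide around 10,000, which is far more than you need.

Take the normal precautions, because even rested frogs vary a great deal and sperm preparations differ. Spread the inseminations across the females, label the dishes by mother, and score about 200 eggs from each when the first divisions appear. If one clutch is poor, fertilise more from a good one while the eggs and sperm are still fresh.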